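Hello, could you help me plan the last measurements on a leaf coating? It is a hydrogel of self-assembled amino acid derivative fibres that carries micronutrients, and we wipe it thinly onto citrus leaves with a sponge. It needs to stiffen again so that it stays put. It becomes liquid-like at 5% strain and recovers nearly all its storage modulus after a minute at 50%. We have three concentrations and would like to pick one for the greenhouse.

The priority is to measure recovery after much larger strains. A sponge imposes many times 50%, and fibrous gels that bounce back from gentle yielding can stay soft after that. Liquid-like readings do not establish that the fibres were broken.

1. Sweep each concentration from 0.01% to 1000% at 1 Hz, and select one probe strain within all three linear ranges.
2. Reload and measure the undisturbed G′. Work upwards from 100% to 700% in seven equal levels, each lasting 3 minutes and followed by 30 minutes of probing. Add lower levels if 100% already does lasting harm.
3. Divide each recovered modulus by the undisturbed one and multiply by 100.
4. Run unused gel at 100%, 700% and the level giving about half recovery, with three cycles of 10 minutes' shearing and 50 minutes' probing. Prevent drying, inspect the rim and verify weak recovery using roughened plates.
5. Let the severe results lead your choice.

Support for this approach comes from a few related gels, so your mild and severe runs must establish whether this hydrogel behaves similarly.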